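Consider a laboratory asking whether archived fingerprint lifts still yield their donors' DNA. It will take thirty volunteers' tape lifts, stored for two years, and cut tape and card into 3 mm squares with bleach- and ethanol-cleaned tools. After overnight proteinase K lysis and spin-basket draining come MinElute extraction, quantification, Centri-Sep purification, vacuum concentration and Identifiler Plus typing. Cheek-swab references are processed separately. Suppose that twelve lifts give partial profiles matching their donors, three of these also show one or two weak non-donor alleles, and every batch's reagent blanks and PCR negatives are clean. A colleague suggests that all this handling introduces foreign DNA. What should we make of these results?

We should conclude that some archived lifts still yield their donors' DNA after two years. Twelve of thirty, or 40%, gave matching partial profiles, and the few extra alleles do not undermine that finding.

Our colleague is right that cutting, transferring and concentrating samples all give stray DNA a chance to enter. But we can ask what that would look like. DNA from an analyst or a reagent would give alleles unrelated to the volunteer, often recurring across samples and turning up in the reagent blanks, which pass through the same extraction and concentration. Those blanks are clean in every batch, as are the PCR negatives. More decisively, for contamination to create our result, it would have to put the right volunteer's DNA into the right tube twelve times. The obvious source of such DNA is the cheek swabs, and they were processed separately.

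That leaves one or two weak non-donor alleles in three lifts. These are ordinary in touch DNA work. Fingers carry other people's DNA, surfaces and tape can hold traces, and amplifying very little template occasionally produces drop-in or exaggerated stutter. Clean blanks cannot exclude a sporadic event in a single tube, so we cannot say where each peak came from. Nor do we need to for this question, because an isolated stray allele cannot build a profile that agrees with a known donor across multiple loci.

The profiles are probably partial because a fingerprint leaves little DNA to begin with, and some is lost during storage and extraction. With thirty lifts, the success rate is also approximate, with a 95% interval of roughly 25% to 60%.

We would therefore report recovery of partial donor profiles from twelve lifts, give the number of alleles recovered from each, and note the minor additional alleles in three. The workflow recovers real donor DNA from archived prints.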